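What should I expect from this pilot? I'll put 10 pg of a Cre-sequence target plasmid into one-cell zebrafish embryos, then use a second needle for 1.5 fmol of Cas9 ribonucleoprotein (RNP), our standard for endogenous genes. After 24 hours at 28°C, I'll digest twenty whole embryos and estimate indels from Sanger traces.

Most people would worry about cutting before injection, but your separate needles prevent that. I'd look instead at how one readout lumps together molecules from different places. A response confined to one subgroup fades when the others are counted too. Attentive mice tend to switch choices after a mistake, for example, yet this disappears if their spells of mindlessly picking one side are included.

Your responsive subgroup is plasmid inside nuclei, while the cytoplasmic remainder probably goes unedited. Expect an underestimate of unknown size, which could make an effective guide seem useless.

Replace whole-embryo lysis with nuclear isolation. Homogenise on ice, pellet the homogenate, and pass the resuspended pellet twice through a 1 M sucrose cushion at 5,000 × g for 8 minutes. Only then extract DNA. Raise the RNP to about 3 fmol as well, because plasmid targets take roughly twice the genomic dose.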